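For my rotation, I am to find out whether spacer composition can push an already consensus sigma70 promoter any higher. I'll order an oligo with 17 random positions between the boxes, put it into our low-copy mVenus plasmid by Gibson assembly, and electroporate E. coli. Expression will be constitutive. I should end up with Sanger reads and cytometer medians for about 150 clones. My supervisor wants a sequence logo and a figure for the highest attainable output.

The standard move is to contrast bright clones with dim ones and call the brightest the maximum, but that assumes the colonies fairly represent the oligo. With this design I should expect most clones to have the extended −10 motif, where chance gives about one in sixteen. Dim clones are enriched too, so the contrast would hide the bias, while a logo of bright clones alone would tempt me to call the motif a booster. This is known for mVenus on p15A, and I'll test our backbone directly.

First, I need two more libraries: the same random pool with no boxes, and consensus boxes with a 15 bp spacer. On limited evidence, neither shows the skew, which points to selection during cloning. Nobody knows the cause, and I don't need it to run the check.

Second, I'll assemble all three together, electroporate matched DNA amounts into the same batch of cells, and count colonies.

Third, I'll sequence clones from each without looking at their brightness. I'll tabulate motif frequencies by position and set them against both controls and chance.

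If yield and composition agree, I can do the standard analysis. If the promoterless clones are skewed too, I'll look into synthesis or cloning bias. If I just get few colonies, I'll redo the assembly. If only the main library is skewed, I'll treat it as selected even with a normal colony count.

Could I just weaken the ribosome binding site? That doesn't bring out stronger promoters, and seeing the same ceiling again wouldn't tell me whether it is real. Repressing transcription until measurement is the first thing I'd try, but it's unproven, so I'd believe it only if yield and composition approached the controls.

If the library remains selected, my supervisor gets a logo labeled as describing recovered clones, and a top value reported as a lower bound, the strongest recovered in this construct.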